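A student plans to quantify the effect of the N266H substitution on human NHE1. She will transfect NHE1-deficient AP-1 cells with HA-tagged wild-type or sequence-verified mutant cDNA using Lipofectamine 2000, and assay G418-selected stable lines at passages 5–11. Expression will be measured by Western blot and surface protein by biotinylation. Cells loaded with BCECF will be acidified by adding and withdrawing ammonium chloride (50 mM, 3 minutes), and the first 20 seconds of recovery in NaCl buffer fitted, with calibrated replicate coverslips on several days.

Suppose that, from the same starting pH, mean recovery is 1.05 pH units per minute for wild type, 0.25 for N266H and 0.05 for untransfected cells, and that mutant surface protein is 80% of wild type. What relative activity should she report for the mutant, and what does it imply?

Withdrawing ammonium chloride lets ammonia leave the cells while its protons stay behind, acidifying the cytoplasm. In sodium-containing buffer, NHE1 then exchanges those protons for external sodium, and BCECF reports the rise in pH. AP-1 cells lack their own NHE1, so the initial recovery above the untransfected rate measures the introduced exchanger. Starting from the same pH matters because both NHE1 activation and cellular buffering depend on it.

Subtracting background gives 1.05 − 0.05 = 1.00 pH units per minute for wild type and 0.25 − 0.05 = 0.20 for N266H. The mutant therefore has 20% of wild-type activity. Correcting for its surface abundance gives 0.20/0.80, or 25% per unit of surface protein.

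Could selection and passaging have produced lines that differ for unrelated reasons? The main way stable lines differ is in how much exchanger they express and deliver to the surface, and she has measured that. To explain the remaining gap, the mutant line would need something like four times the buffering capacity at the same pH, which is implausible for cells from the same parent, selected alike and used over the same passages. Background recovery is only 5% of the wild-type rate, so even losing it entirely in the mutant line would raise the estimate only to about 31%. Ordinary variation between lines could shift the figure modestly, but would not account for a fourfold deficit.

She should report that N266H retains about 25% of wild-type activity after surface correction, or 20% before it, with uncertainty calculated across independent days. The mutant reaches the plasma membrane reasonably well and still functions, but each surface exchanger transports much more slowly under these conditions. Asn266 is therefore important for normal exchange, although this assay does not distinguish slower turnover from altered sodium affinity or proton sensitivity.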